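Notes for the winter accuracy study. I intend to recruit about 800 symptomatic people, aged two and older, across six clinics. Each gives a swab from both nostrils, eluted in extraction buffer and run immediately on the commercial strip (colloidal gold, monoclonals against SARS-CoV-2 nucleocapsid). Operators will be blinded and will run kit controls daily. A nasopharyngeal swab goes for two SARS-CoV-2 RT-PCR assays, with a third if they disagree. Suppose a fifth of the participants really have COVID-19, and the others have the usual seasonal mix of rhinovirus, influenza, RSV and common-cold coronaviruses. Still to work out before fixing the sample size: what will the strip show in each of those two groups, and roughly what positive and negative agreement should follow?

The strip should be positive in most of the 160 people with COVID-19 and negative in almost all of the other 640. As rough planning figures, I will use 80 to 85% positive agreement and about 99% negative agreement.

The misses will mainly be people with little nasal antigen, very early or late in infection, whom nasopharyngeal PCR still detects. Positive agreement will therefore depend on how soon after onset people attend.

Could the other winter viruses produce a line? A false sandwich would need both the labelled and capture antibodies to bind the same foreign protein. Rhinovirus, influenza and RSV have no closely related protein, and the nucleocapsids of 229E, OC43 and NL63 share only about a third or less of their sequence with the target. Commercial antibody pairs are also selected against such binding, so I need make no allowance for it.

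I expect about 130 true positives, 30 misses and a handful of false positives. With 800 participants, the 95% intervals will be roughly ±6 percentage points for positive agreement and ±1 for negative agreement.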